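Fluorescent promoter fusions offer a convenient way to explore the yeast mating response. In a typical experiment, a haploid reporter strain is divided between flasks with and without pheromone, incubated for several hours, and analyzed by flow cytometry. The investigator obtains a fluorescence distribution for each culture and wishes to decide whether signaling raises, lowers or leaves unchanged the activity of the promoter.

The observed fold change is the product of promoter-specific regulation and a general increase in reporter per cell. The latter can reach three- to fourfold in sensitized strains, enough to mimic induction or conceal repression. It is dose-dependent, requires Ste12 and persists in far1Δ cells. Its mechanism remains unsettled.

To separate the two, include a reporter-free strain and preferably two constitutive promoter fusions, matched in reporter, locus and background, at every dose and time. Set gates that retain shmoos. Subtract treatment-matched autofluorescence to obtain F, divide by linear side scatter to obtain N, and calculate N(treated)/N(untreated). The correction is adequate only if the constitutive fusions return to approximately one. As a second estimate, divide the test promoter's raw fold change by that of the controls, propagating both uncertainties.

Corrected values that clearly depart from one suggest regulation and call for mRNA confirmation. Present them beside the raw values. Where the aim is simply to know protein per cell, the uncorrected figure is appropriate, since the additional protein is real.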